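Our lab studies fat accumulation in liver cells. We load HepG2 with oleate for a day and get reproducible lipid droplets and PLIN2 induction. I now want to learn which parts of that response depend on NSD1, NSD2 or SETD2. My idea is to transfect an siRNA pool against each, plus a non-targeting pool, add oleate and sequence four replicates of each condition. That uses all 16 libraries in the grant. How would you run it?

I would first find out whether you have three enzymes to deplete. Although NSD1 is widespread in human tissues, its transcript in HepG2 sits at or below roughly a hundredth of TBP, which is itself only modestly expressed. A quarter of your budget would probably measure siRNA side effects and random variation, and any lipid genes among them would look like discoveries.

1. Find two independent control RNA-seq datasets for HepG2. For each enzyme and TBP, calculate parts per million as 1,000,000 × gene value ÷ total for protein-coding genes. Be wary of values under about 1. Avoid percentile ranks, since a nearly silent gene still outranks thousands of others.

2. Run RT-qPCR and western blots on your own cells, with and without oleate, next to a line known to express the targets. Add a control lacking reverse transcriptase. Examine raw Ct values, because a knockdown percentage calculated near background means little.

3. Let those results decide the arms. Low RNA does not prove that protein is absent, so NSD1 stays if a band of the right size vanishes with its siRNA. If it is undetectable, remove it, even though NSD1 phenotypes have been published for this line. Why those reports conflict with the RNA level is unsettled.

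4. If only NSD2 and SETD2 pass, prepare four replicates each of the control, the two single knockdowns and the double knockdown. Top up with non-targeting siRNA so that every well receives the same total.

5. Before making libraries, show that both targets fell from clearly measurable levels. Blot H3K36me2 and H3K36me3 against total H3.

6. Confirm the lipid genes you care about with independent siRNAs or rescue.

Without NSD1, losing NSD2 may have an unusually large effect, though that needs testing. Repeat the key findings in cells expressing both before you apply them to liver generally.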